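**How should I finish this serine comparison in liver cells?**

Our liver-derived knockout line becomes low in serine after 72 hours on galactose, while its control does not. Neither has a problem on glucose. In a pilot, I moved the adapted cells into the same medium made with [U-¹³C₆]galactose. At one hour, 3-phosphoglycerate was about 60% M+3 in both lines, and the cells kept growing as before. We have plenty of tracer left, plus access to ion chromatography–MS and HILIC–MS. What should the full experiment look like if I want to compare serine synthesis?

**Best answer**

Stay with labeled galactose and expand your pilot into a replicated time course.

This comparison gets difficult when the nutrients in galactose medium put too little label into 3-phosphoglycerate (3-PG). Many cultured cells feed galactose into glycolysis slowly, and glutamine contributes little label there. The workaround in those cells is a 10–30 minute spike of labeled glucose. Your 3-PG is already about 60% labeled in both lines within an hour, with growth unchanged. You have a strong, matched precursor signal from the growth sugar itself, so there is no reason to introduce another.

1. Grow both lines in unlabeled galactose for 72 hours. If one grows more slowly, seed it more densely to match cell numbers at harvest.
2. Switch to warm [U-¹³C₆]galactose medium exactly as in the pilot. Keep the sugar concentration, serum batch and serine content the same for both lines.
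3. Quench separate wells at 15 minutes, 30 minutes, 1 hour and 4 hours, with at least three replicates each. Include wells given unlabeled medium in the same way.
4. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
5. Correct for natural abundance, then calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
6. Check that 3-PG labeling matches at each time. Where it differs, divide the product fractions by the 3-PG fraction as an approximate correction.
7. Compare phosphoserine before its labeling plateaus. Use the later samples for serine if unlabeled serine from the medium dilutes the early signal.

Measure pool sizes as well, including in undisturbed cultures, because labeled fractions depend on pool size as well as synthesis. Similar precursor labeling with lower product labeling and depleted product pools would support a block downstream of 3-PG. Report this as a relative comparison, since absolute flux would also require concentrations, serine exchange measurements and a kinetic model.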